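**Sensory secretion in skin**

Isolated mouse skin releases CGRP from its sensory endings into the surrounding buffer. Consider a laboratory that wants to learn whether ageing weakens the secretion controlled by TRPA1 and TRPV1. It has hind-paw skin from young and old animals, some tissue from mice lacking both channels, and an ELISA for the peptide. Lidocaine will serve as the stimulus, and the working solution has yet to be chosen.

A stimulus should be chosen for how completely its effect depends on the channels. In sciatic nerve, 10 mM lidocaine qualifies, since deleting either channel eliminates more than nine-tenths of release. Raising it to 30 mM lowers normal output and recruits channel-independent secretion, partly driven by internal calcium stores, so healthy and deficient nerves converge.

Skin requires separate validation. Expose wild-type and double-knockout samples to 10 mM for five minutes, and subtract their baselines. Compare ages only at a concentration where wild-type skin responds clearly and knockout skin barely responds.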